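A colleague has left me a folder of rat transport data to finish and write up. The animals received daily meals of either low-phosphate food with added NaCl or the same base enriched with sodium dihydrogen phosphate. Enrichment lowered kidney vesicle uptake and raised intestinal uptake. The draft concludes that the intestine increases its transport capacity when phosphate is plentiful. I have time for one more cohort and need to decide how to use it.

Reading the recipes, I see that sodium was controlled but acidity was not. Dihydrogen phosphate donates protons, so for now I can write only that the NaH2PO4 diet raised uptake. The kidney result confirms phosphate loading without explaining the intestinal result.

My cohort should compare the low diet, the original enriched diet, and an equally phosphate-rich blend of K2HPO4 and NaH2PO4. For pH 7.2, I will begin near three moles of dibasic salt to two of monobasic, then adjust the blend and base until identically made water slurries agree.

All three groups need balanced sodium and potassium, the same meal window and the same sampling delay. I will track phosphorus consumed, urinary phosphate, urine pH and blood bicarbonate, and repeat both uptake assays.

If the blend also raises intestinal uptake, the draft's claim gains support. Otherwise, a repeated rise on the original food implicates its formulation. Matching could well remove the increase, but published results are mixed and the case against acidity is unproven, so I need to test it myself.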